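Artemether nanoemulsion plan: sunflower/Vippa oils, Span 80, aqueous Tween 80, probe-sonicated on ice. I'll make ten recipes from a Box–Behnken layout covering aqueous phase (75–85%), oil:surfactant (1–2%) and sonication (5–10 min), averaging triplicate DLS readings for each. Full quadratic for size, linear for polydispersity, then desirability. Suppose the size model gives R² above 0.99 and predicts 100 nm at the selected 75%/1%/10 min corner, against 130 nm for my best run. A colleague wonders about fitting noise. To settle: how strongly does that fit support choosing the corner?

The fit gives almost no support for choosing the corner, and my colleague is right. A full quadratic in three factors has ten coefficients: an intercept, three linear terms, three interactions and three squares. With ten recipes, it can pass through every point even if the sizes are pure noise. R² above 0.99 is therefore expected, and no residual degrees of freedom remain to estimate error. Triplicate DLS readings measure instrument repeatability and add no independent batches.

Box–Behnken layouts also omit the corners, so 100 nm is an extrapolation, 30 nm below anything I have made. The polydispersity model has six residual degrees of freedom, but it cannot validate the size prediction, and desirability inherits the errors of both.

I'll complete all twelve edge runs plus at least three independent centre batches, then check lack of fit and predicted R². I'll also make three fresh batches each of the corner and the 130 nm recipe. Until that comparison favours the corner, the 130 nm recipe remains my best formulation.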